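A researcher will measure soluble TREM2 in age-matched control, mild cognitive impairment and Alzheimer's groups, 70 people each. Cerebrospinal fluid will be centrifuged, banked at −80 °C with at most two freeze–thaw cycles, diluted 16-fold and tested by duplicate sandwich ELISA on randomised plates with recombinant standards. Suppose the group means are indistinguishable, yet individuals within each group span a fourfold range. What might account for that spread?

I'll start with how much variation a fourfold range implies. Among 70 people, the extremes usually lie nearly five standard deviations apart. On a log scale, that corresponds to a coefficient of variation of roughly 30%, which is ordinary for a cerebrospinal fluid protein.

Could the assay generate that much? Soluble TREM2 is typically present at a few nanograms per millilitre, so a 16-fold dilution leaves roughly a few hundred picograms per millilitre, comfortable for a suitable sandwich ELISA. Dilution also weakens matrix interference. If combined pipetting and plate error were about 10%, it would explain only around a ninth of the variance, and removing it would leave a spread of about 28%.

I also wonder about handling, including adsorption to tubes and thawing. But the fluid is centrifuged, kept at −80 °C and thawed at most twice. I would expect losses of perhaps 10 to 20% at worst under consistent handling, whereas explaining the range would require some samples to lose three quarters of their signal. That seems unlikely.

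That leaves the people themselves. Soluble TREM2 reflects microglial abundance, expression and shedding, as well as fluid turnover. Age still varies within age-matched groups, and inherited differences, particularly at the MS4A locus and occasionally in TREM2 itself, shift levels. Clinical labels also mix biological states: some controls have silent amyloid or tau pathology, and mild cognitive impairment has several causes.

I therefore read the spread as mostly real variation between individuals in microglial TREM2 production, shedding and clearance, largely unrelated to clinical category. I would next relate log concentrations to age, genotype, total and phosphorylated tau, and amyloid status. Reassaying fresh aliquots from high and low individuals should preserve their ranking, and I would expect soluble TREM2 alone to be a poor diagnostic discriminator in this cohort.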